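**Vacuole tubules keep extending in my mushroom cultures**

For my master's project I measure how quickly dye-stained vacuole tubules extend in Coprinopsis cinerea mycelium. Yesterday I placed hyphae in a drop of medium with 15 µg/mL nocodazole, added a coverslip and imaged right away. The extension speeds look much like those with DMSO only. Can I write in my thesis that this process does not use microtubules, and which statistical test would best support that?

**Best answer**

No test can support that yet, because the microtubules may still be there. You used about 50 µM, a yeast dose. On immediate imaging, Podospora bundles withstand 175 µM and need about 350 µM to disappear. That finding is not well established and labs disagree, so check your own species. Using a 10 mg/mL stock in DMSO, mount hyphae with fluorescent tubulin in approximately doubling concentrations from 30 to 350 µM, timed exactly as before. Then remeasure the tubules at the lowest concentration that removes the bundles, with equal DMSO in the controls.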